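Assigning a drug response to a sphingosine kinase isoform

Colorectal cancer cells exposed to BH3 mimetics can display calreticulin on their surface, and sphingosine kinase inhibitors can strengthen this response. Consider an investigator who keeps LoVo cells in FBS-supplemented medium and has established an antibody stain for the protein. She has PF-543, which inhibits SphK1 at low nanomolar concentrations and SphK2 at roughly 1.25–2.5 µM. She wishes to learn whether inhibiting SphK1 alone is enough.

The experiment should use delipidated serum from the outset. Ordinary serum carries sphingosine-1-phosphate (S1P), the product of both kinases, and may compensate for an inhibited or deleted SphK1. A micromolar dose requirement in such medium consequently identifies neither isoform.

After 24 hours in complete medium, cells are rinsed and transferred to 5% delipidated FBS, with matched ordinary FBS as a comparator. PF-543 is titrated with and without a stimulus that is submaximal in each medium. For delipidated cultures, a reasonable start is 0.25 µM ABT-263 with 0.125 µM AZD-5991 for 20–24 hours. Enhancement equals the combined-treatment signal divided by the stimulus-only signal in the same medium.

Enhancement at 100 nM in delipidated serum indicates that SphK1 inhibition can suffice under those conditions, subject to genetic confirmation in that medium. A persistent micromolar requirement, despite verified SphK1 inhibition, favors SphK2 or off-target activity.

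Evidence for masking is limited, and delipidation removes other lipids too. The explanation is checked by returning albumin-bound S1P to its measured ordinary-medium concentration, which should suppress the nanomolar response.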